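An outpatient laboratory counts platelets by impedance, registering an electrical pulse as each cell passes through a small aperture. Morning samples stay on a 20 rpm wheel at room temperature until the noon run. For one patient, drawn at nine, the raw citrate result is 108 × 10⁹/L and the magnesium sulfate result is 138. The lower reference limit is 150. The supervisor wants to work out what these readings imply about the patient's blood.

The analyzer counts platelet-sized pulses. When platelets stick together, several produce a single pulse, or one too large to be accepted. Continuous gentle rotation encourages this clumping, roughly doubling the three-hour citrate loss compared with standing. A general allowance of 10–20% therefore falls short.

Let F be the fresh count, D the dilution factor and L the fraction lost. The raw reading is M = (F / D) × (1 − L). Rearranging gives F = M × D / (1 − L).

1. Establish the anticoagulant, delay, agitation and counting mode, because these determine L. After three hours of rotation, expect citrate to lose about a third by impedance, close to the roughly 30% lost by fluorescence. Magnesium sulfate keeps well upright, but when rotated it loses about a quarter by impedance and a third by fluorescence. EDTA stays almost unchanged.

2. Correct citrate for dilution once: 108 × 1.1 is about 119. This does nothing to recover clumped platelets.

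3. Divide by the fraction remaining. Citrate gives 119 / 0.67, and magnesium sulfate gives 138 / 0.75. Both come to roughly 180, so the count is probably normal. The two low readings cannot confirm each other, because both tubes rode the same wheel. Even fresh citrate can read about 10% below EDTA.

4. Report the measured values and label the estimates as approximate, since individual losses vary widely.

5. Confirm on promptly analyzed fresh blood, using EDTA unless it causes clumping in this patient. A negative smear is insufficient, because a rule requiring five platelets per clump misses smaller aggregates.

Evidence across analyzers and speeds is thin. To check yours, count paired rotated and still tubes in duplicate at baseline, 15 minutes and later intervals. Calculate 100 × (later − baseline) / baseline. Accept only observed durations whose confidence interval for the typical change lies within your allowable bias, such as ±4.5%.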